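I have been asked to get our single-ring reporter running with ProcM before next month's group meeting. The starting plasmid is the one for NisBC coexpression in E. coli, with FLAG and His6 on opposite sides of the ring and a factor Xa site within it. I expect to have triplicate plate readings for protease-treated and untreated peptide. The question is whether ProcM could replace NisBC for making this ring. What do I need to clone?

My first thought is a simple leader exchange, NisA to ProcA. That would waste the month, because the FLAG version gives no resistant peptide with ProcM, however well it behaves with NisBC. I would end up telling the group to drop an enzyme that can make the ring.

So I need two edits, the leader and HA in place of FLAG. His6 stays. FLAG's charge is the probable culprit, but I don't need to settle the mechanism to use a swap that works.

I will need anti-HA for detection after His6 capture, plus a culture without ProcM and an alanine substitution at the ring cysteine as negatives. After checking that the undigested wells read well, I will express each digested signal as a percentage of its mock-digested partner. Anything clearly above the negatives means ProcM is closing the ring, and I should not assume it will match NisBC's level. The NisBC plasmid can keep its FLAG. Today I will order the ProcA-leader HA/His6 insert and the antibody.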